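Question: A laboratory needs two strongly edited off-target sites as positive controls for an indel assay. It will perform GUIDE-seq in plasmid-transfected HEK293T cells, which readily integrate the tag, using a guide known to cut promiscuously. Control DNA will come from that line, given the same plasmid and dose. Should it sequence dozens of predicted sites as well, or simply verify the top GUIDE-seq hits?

Model answer: Poor tag uptake often undermines GUIDE-seq, but this line incorporates it well.

Choosing sites in one experiment for use in another raises the question of whether their ranking carries over. It can fail to when the biological setting changes. Hits from a plasmid-transfected line may be unedited in primary cells given ribonucleoprotein, while sites found only by prediction are edited, possibly owing to chromatin, repair or delivery. Therapeutic specificity claims therefore need both lists sequenced in the treated cell type.

Here there is no change of setting: cells, delivery and dose are identical. Frequent tag capture points to frequent cutting in the very system that will supply the DNA. The laboratory should take the second route, sequence the top hits beside untransfected cells, and keep the two with the most indels.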